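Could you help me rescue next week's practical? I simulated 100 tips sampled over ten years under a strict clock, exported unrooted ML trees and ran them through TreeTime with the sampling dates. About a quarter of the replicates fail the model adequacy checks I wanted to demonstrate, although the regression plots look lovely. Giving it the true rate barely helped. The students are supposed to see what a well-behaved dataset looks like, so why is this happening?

My best bet is misplaced roots. TreeTime chooses the root by optimising the root-to-tip regression, which ignores shared ancestry, so the plot can look lovely even when the root is wrong. That forces basal branches into durations that conflict with their substitution counts, and supplying the true rate won't repair them.

Take a few failing replicates and try these in order:

1. Root the ML tree at the true simulated root and rerun with --keep-root. If they pass, you have the cause.
2. If they still fail, date the true topology with the same alignment. Passing now implicates tree error, often arbitrarily resolved near-zero branches. Simulate longer sequences, aiming for several substitutions on a typical branch.
3. Run the checks on the true dated tree. If that fails too, look for a mismatch in sequence length, rate units or clock model. If only the estimated dates fail, the test may be poorly calibrated for point estimates, so try posterior samples from BactDating.

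About 5% of replicates should fail at a 0.05 threshold even when everything is right, and more if any one of several checks counts as failure.

For the class, keep the true root, or simulate an outgroup, root on it and prune it before dating. To start from unrooted trees, use BactDating, treedater or LSD with root search enabled, since they estimate the root and dates together. For example, run bactdate(tree, dates, model="poisson", updateRoot=TRUE) with branch lengths in substitutions.

For next week, hand out a tested, correctly rooted replicate with a fixed seed. If rooting is the culprit, keep one failure too, so students can see what a good regression can hide.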